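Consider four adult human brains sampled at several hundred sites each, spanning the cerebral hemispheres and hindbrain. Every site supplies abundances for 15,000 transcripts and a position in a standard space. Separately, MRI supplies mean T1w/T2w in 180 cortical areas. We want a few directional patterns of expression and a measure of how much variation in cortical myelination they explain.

Each profile arises from local cells whose expression depends partly on position, possibly through developmental patterning. Approximate centered expression as X = YA + E, where Y holds standardized (|x|, y, z), A holds gene slopes, and E is the remainder.

For n samples, the cross-covariance is C = XᵀY/n = Aᵀ(YᵀY/n) + EᵀY/n. The first term carries the axes. Keeping only cortex removes large positional expression contrasts, weakening that term relative to noise. If the axes are shared across structures, noncortical samples therefore help estimate them.

The unit gene weighting w that maximizes ‖Cᵀw‖ is the leading left singular vector of C. Extracting it, deflating and repeating gives partial least squares.

Accordingly, normalize all structures together, fit all sites, and retain about three components by cross-validation. Compute T = XR with the fitted rotation R. Only afterward interpolate the cortical scores, average by area, and fit T1w/T2w = b₀ + b₁T₁ + b₂T₂ + b₃T₃ + error.

Shared axes are an assumption, and evidence of better fit is thin. Check against cortex-only and coordinates-only models, and use spin tests.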